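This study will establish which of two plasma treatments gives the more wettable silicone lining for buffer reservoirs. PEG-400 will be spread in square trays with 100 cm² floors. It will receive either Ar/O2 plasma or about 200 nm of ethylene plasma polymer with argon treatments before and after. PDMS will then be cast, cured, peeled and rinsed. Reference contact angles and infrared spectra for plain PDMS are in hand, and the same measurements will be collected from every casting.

Liquid depth will be controlled before treatments are compared. Merely covering the floor is insufficient, because layers above roughly 50 μm can leave bare silicone under either plasma. The wrinkled skin probably needs the floor's support to carry the PDMS.

Each tray will be activated with Ar/O2, weighed, flooded with 10 g of PEG and vacuum-drained facing downward at about 35°, initially for 60 minutes. Reweighing will give depth in micrometres as 10,000 × retained grams/(1.123 × 100). Only trays holding about 0.22–0.34 g, equivalent to 20–30 μm, will proceed. Visible liquid on the walls will be noted because it biases depth upward. Since this range rests on one dish size and reactor, pilot trays will confirm it and set the draining time.

Skins will be scored as matte, locally cloudy or clear before casting, and all failures will be reported. With the tray as the unit, we will compare the mean and spread of five contact angles, expecting Ar/O2 to be patchier. Bands near 2860 and 3100–3650 cm⁻¹ will support PEG transfer. Angles near 115° will prompt a depth check before any plasma adjustment.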